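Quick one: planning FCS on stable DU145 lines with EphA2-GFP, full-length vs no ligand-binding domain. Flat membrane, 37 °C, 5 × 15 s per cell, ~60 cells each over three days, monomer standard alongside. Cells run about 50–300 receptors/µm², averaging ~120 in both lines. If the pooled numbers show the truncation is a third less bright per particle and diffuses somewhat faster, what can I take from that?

Brightness per particle reports how many fluorescent tags move together, provided each tag performs equally in both lines. With the same cytoplasmic GFP, host cell, temperature and optics, maturation and detection efficiency should largely cancel. Removing an extracellular domain is unlikely to dim a GFP across the membrane by a third, and the monomer standard tracks drift between days.

Receptor density could also differ, and association rises with concentration. However, even for a simple monomer–dimer equilibrium spanning its full range, a one-third drop in brightness would require a severalfold or greater difference in density. These lines share both their range and their mean of about 120 receptors/µm², so the sixfold spread should add scatter within each line without separating them. Crowding is similarly matched, and these receptors occupy very little of the membrane. Plotting brightness against density would display this directly.

Faster diffusion is less specific, because losing a domain could reduce contacts with extracellular partners without changing oligomer size. That could explain some of the mobility change, but would not by itself lower brightness. A modest increase is also what smaller complexes should give, since membrane diffusion depends weakly on size.

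The supported reading is that the truncation forms smaller assemblies on average, so the ligand-binding domain promotes EphA2 self-association in these cells at these densities. Full-length particles are about 1.5 times as bright, and mobility corroborates the difference. The ratio does not fix an exact stoichiometry or identify the binding interface.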